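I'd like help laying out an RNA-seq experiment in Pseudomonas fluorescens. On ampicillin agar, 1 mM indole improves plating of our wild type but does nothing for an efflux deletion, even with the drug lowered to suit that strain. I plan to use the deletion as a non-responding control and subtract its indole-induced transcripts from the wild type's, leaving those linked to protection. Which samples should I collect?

Before collecting RNA, find out whether your control really cannot respond. Losing a pump may change how much indole protects, and your subtraction could then discard relevant transcripts.

Spot both strains on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without their matched ampicillin doses, enclosing each concentration separately. Compare survival relative to drug-free plates. If nothing helps the mutant, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. Evidence for such shifts is only qualitative, so let these plates decide. If protection returns, drop the subtraction and include each strain's protective dose in your sampling.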